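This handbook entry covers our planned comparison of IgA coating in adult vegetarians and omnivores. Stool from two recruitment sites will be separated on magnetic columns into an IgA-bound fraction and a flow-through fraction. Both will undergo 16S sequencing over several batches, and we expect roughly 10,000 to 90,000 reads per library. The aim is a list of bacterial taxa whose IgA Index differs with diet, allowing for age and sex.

A list produced straight after rarefying could credit diet with differences that track unequal sequencing of the two fractions. In flow-sorted stool from young children, analyzed by V4 MiSeq sequencing and DADA2, the overall index profile varies with that raw imbalance despite equal rarefaction. Depth itself may not be the cause. With adults and magnetic columns, this is a reason to check.

1. Save rel_depth = log2(bound reads / flow-through reads) before rarefying, because the rarefied table no longer shows it. Plot it by diet and batch. If the diets barely overlap, report the comparison as confounded.

2. Rarefy to 5,000 reads and add 0.0000001 to the bound (pos) and flow-through (neg) relative abundances so that logarithms are defined. Compute −(log pos − log neg) / (log pos + log neg). Exclude taxa absent from at least 75% of any batch's samples, since they offer little to compare.

3. Run PERMANOVA for rel_depth and batch on Euclidean distances between profiles. This tests whether the association appears with our columns.

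4. Model each taxon as index ~ diet + rel_depth + batch + site + age + sex, controlling the false discovery rate. Repeat without rel_depth, because this workable adjustment has not been shown to improve accuracy and could remove real coating differences.

5. Bootstrap the hits and compare their direction across batches to expose unstable findings.

6. If a finding hinges on adjustment, thin one fraction of deep, balanced pairs to the observed imbalances, staying above 5,000 reads, and rerun from denoising. This varies depth within a donor. If the index moves more than it does on repeated rarefaction, see whether equalizing reads before denoising removes the shift. Otherwise, inspect batch, biomass, blanks and IgA+ percentage.

Put both sets of estimates in every report, and mark the taxa on which they disagree.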